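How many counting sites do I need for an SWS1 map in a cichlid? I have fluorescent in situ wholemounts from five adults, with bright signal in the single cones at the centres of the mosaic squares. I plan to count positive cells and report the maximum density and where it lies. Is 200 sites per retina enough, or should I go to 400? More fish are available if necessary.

About 200 is a good start, but the tissue you count matters more. Wholemount hybridization can depress cone counts and warp the map, probably because photoreceptors come away during processing. With 400 sites you would just measure the depleted retina more precisely.

For your next fish, orient both eyes and reserve one as a plain fixed wholemount. In the hybridized partner, compare brightfield and fluorescence across all regions. Is essentially every intact single cone SWS1-positive, with no signal in other types? Check this under your own rearing light, since cichlid opsin expression can vary.

If it is, count single cones by appearance in the plain wholemount, using systematic random frames. Divide each count by frame area in mm², smooth with a Gaussian kernel matched to your grid, and take the maximum from there.

Don't borrow a multiplier to rescue the old counts. The effect is thinly documented, so measure your own regional ratios between paired eyes. If only some single cones express SWS1, map the label across several individuals and say that the densities are probably underestimated.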